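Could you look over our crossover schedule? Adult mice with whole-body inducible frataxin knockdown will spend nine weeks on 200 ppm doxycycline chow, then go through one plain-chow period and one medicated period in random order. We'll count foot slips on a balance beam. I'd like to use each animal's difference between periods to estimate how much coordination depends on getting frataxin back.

Most people would first subtract one period's score from the other's. But switching chow changes both drug exposure and knockdown, and these mice can move better off doxycycline while brain, heart and muscle remain severely short of frataxin. Labs differ on this, so blot those tissues in companion mice when slips first decline, beside still-induced and wild-type samples.

Add parallel arms that stay on doxycycline and receive shRNA-resistant frataxin or empty vector. Fewer slips with the transgene would show that restoration suffices. Base your estimate on those arms, and report the crossover difference as the effect of withdrawal.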